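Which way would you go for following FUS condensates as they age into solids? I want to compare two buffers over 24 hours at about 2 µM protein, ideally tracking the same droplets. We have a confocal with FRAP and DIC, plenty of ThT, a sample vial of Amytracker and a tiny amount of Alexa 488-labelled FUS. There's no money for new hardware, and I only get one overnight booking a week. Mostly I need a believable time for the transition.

I'd use FRAP to time the transition and DIC to follow the same droplets, with both buffers side by side. ThT and Amytracker can brighten in liquid droplets and miss non-amyloid solids, so save them for staining spare wells at the end.

1. Use about 1% labelled FUS in sealed, PEG-passivated glass chambers at a fixed temperature. Check beforehand that both buffers give droplets at 2 µM.
2. Start one pair of wells as the booking begins and another 12 hours earlier, so one night covers 24 hours. Count from when you trigger condensation.
3. Image marked positions in DIC every 15 minutes, with focus lock if available.
4. Every hour or two, bleach a small spot in five similarly sized droplets per well and follow recovery for about two minutes. Choose fresh droplets each time, since repeated bleaching can damage them.
5. Plot recovery at two minutes, corrected for imaging bleach, against age. Report when it falls halfway to its final level, using three independent nights.

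If FRAP can't run unattended, stagger more starts and measure them together in the evening. If the label runs out, time when touching droplets stop fusing and rounding up in DIC.

Before booking, bracket the transition by diluting samples of different ages tenfold, since liquid droplets dissolve while solids persist.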